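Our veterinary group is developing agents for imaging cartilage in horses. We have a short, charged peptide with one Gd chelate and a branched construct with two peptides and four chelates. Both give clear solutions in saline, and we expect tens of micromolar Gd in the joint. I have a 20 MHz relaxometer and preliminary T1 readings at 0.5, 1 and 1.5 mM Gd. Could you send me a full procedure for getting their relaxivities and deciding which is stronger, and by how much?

The standard approach is to fit 1/T1 against concentration and quote the slope, but that assumes relaxivity never changes. Even freely soluble peptide conjugates can self-associate and tumble more slowly, so r1 may be about twice as high at millimolar levels as at those in your joint. A short series can still look linear, with its strongest samples pulling the slope upward. Steps 2 and 4 matter most.

1. Assay both stocks for Gd.
2. Cover about two decades, with 0.02, 0.05, 0.1, 0.25, 0.5, 1, 1.5 and 2.5 mM Gd, as solubility allows. Include the branched construct, since its two peptides might also promote association.
3. Measure T1 at one temperature, replicating the saline blank and the weakest solutions. At the bottom of the range, 1% errors in the rates become roughly 5% in r1, and a biased blank creates a false trend.
4. Obtain a separate relaxivity for every solution from r1 = [1/T1(solution) − 1/T1(saline)]/c, with times in seconds and c in mM Gd.
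5. Graph r1 against log c with error bars. A flat graph justifies the ordinary fit.
6. If the graph rises, publish the curve and give a concentration with every value. The dilute plateau represents unassociated probe. If none appears, your lowest reliable value is probably an upper bound.
7. Multiply the branched construct's r1 by four, and compare the agents per molecule near the expected joint concentrations.
8. Be suspicious if the single-chelate peptide equals or beats the construct per Gd. If you can, measure a concentrated solution across fields. Even a slight hump near 40 MHz supports slowly tumbling assemblies, although a flexible multimer may show none.

The evidence for association comes from relaxation behavior in a few peptides, without direct sizing, so neither of yours is certain to show it. Performance in cartilage will also depend on binding, clearance, temperature and scanner field.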